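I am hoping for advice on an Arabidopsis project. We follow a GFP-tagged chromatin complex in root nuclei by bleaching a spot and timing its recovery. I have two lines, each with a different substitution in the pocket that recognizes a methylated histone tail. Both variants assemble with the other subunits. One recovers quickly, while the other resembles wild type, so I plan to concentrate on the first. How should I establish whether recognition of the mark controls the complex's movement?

Compare the cellular partners that purify with all three complexes before dropping either line. Pull down through an unmutated subunit, blot for the complex's known endogenous chromatin partners, and divide each partner signal by the amount of complex recovered. Repeat with independent preparations.

A pocket substitution can leave assembly intact while weakening another contact with something slow. That alone would speed recovery, and you would wrongly credit the histone mark.

Next, measure each variant's binding to the methylated peptide directly, and test a function that requires the mark. Your normal-looking line could still bind, in which case its mobility says nothing about your question.

Then repeat the imaging under matched conditions and compare half-recovery times nucleus by nucleus. If both variants have lost binding, suspect an additional defect in the fast one. The mark is then probably not the main restraint, although a small active pool could behave differently. If only the fast variant has lost binding and it keeps its partners, your hypothesis is supported. Confirm it with an independent substitution if possible.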